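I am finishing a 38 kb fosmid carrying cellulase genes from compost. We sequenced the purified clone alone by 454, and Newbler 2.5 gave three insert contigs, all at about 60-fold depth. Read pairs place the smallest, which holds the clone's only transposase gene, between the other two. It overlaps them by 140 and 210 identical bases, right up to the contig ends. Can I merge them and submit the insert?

Yes, merge them in the usual way. A transposase contig needs special handling when it is assembled from several copies, because its tip can then carry one copy's neighbouring DNA into the wrong locus. Your clone was sequenced alone and has one copy, consistent with the even depth, so no second locus could have contributed a tip. There is nothing to trim.

Join the contigs in the order given by the pairs, counting the 140 and 210 shared bases once each. Remap the reads to confirm continuous coverage and normal pair spacing, then submit.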